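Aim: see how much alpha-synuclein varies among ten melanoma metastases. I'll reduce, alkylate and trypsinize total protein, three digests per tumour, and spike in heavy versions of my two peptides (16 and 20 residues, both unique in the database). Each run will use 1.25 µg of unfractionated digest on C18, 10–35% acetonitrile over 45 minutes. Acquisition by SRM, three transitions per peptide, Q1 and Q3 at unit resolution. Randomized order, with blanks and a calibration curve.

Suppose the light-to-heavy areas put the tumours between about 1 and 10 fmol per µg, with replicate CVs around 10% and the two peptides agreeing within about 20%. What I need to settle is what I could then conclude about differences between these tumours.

Let's ask what SRM relies on. At unit resolution, it assumes that nothing else abundant shares a peptide's retention time, precursor mass and fragment masses. An unfractionated tumour digest can violate that, and database uniqueness does not protect us. But we are loading roughly 1–12 fmol of target, normally a comfortable amount, and two different peptides agree within 20%. To manufacture a tenfold spread, unrelated interferences would have to inflate both by similar amounts, tumour by tumour. That is very unlikely, and we can confirm it from the existing data by checking that light and heavy peaks co-elute with matching transition ratios.

Peptide standards also assume consistent digestion, and melanoma brings variable melanin that might affect recovery or ionisation. The heavy peptides correct for suppression and losses after spiking. Alpha-synuclein is disordered and readily digested, and agreement between peptides and between digests argues against large cleavage differences. We might have a shared bias in absolute amount, but hardly a tenfold differential one.

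Finally, we have tissue, which contains more than melanoma cells, and red cells carry alpha-synuclein. Blood contains very roughly 10 fmol per µg of its protein, so a 5% contribution would add about 0.5 fmol per µg. That could matter for our lowest samples, and haemoglobin peptides would flag it. To explain the top of the range, though, the specimen would have to be almost all blood.

We can therefore conclude that these metastases really differ in alpha-synuclein per unit of total protein, by about an order of magnitude. With CVs near 10%, twofold differences are well resolved analytically, while we should not rank tumours separated by only 20–30%. These are bulk measurements of the sampled tissue, so assigning exact levels to melanoma cells would need histology, and the peptides do not report aggregation state.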